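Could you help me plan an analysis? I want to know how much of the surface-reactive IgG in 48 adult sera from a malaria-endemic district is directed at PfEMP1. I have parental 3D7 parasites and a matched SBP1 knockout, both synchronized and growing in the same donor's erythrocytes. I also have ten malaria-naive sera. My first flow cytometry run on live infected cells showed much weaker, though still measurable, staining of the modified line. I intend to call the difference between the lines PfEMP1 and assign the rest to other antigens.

Your subtraction is appropriate. The thing to check in this design is whether the comparison line still displays PfEMP1. A var promoter knock-down appears to do so, which can roughly double the apparent response to other antigens and calls for stripping with mild trypsin. Your line lacks SBP1, which is needed to deliver PfEMP1 to the erythrocyte surface. It already provides the preferred baseline, so use it untreated.

1. Harvest both lines as pigmented trophozoites, and check on smears that their stages match.
2. Stain intact cells from both lines in parallel with every serum at 1:10, including the ten naive sera. Keep detection reagents and cytometer settings identical.
3. In each well, take the geometric mean fluorescence of infected cells and subtract that of uninfected cells.
4. Set a cutoff at the naive mean plus three standard deviations on the parental line. Calculate shares only for sera above it, because ratios of weak signals are unstable.
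5. Subtract each line's own naive mean. Call the resulting parental value P and the knockout value T.
6. For each donor, calculate **(P − T)/P as the PfEMP1 share and T/P as the share for other antigens.**
7. Summarize the individual shares with a median and interquartile range, and state how many sera passed the cutoff.

Some staining of the knockout is expected, since infected cells carry other antibody targets. It gives you no reason to add an enzyme treatment.

When you write this up, describe the remainder as pooled binding to other surface antigens, because the assay cannot attribute it specifically to RIFIN or STEVOR. Mention also that losing SBP1 might keep additional proteins off the surface, which would make the PfEMP1 share somewhat high. Neither limit changes your plan, so go ahead with the full panel.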